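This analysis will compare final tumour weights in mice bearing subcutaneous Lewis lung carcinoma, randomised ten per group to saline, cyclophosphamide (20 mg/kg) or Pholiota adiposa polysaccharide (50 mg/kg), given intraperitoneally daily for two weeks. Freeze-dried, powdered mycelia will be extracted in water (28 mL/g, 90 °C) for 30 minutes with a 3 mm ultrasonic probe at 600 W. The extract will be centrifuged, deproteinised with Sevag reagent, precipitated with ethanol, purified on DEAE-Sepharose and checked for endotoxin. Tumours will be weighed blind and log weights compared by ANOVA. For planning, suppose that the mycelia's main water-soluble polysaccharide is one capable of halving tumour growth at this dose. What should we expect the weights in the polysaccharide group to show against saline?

We should expect tumours in the polysaccharide group to weigh roughly half as much as those in the saline group, a difference of about 0.69 in mean natural log weight.

That assumes the polysaccharide is still active after extraction, and probe sonication can shorten its chains. To erase the effect, however, it would have to cut most of them into inactive fragments. Ultrasound preferentially breaks the longest chains and slows as they shorten, leaving sizeable polymers with their repeating structure largely intact. At 90 °C, vapour also cushions the collapse of cavitation bubbles. Thirty minutes may lower the average molecular weight somewhat, but is unlikely to inactivate the material. Because dosing is by mass of purified polymer, any loss of yield will not lower the dose.

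Ten mice per group should be enough. If the standard deviation of log weight is roughly 0.4, the standard error of the difference will be about 0.18, putting a halving nearly four standard errors from zero. An observed ratio of 0.5 would then have a 95% confidence interval of roughly 0.35 to 0.72.

We will follow the ANOVA with Dunnett's comparisons against saline and report ratios of geometric means. Smaller tumours with cyclophosphamide will confirm that the model responds to treatment. Given randomisation, blind weighing and an acceptable endotoxin result, a significant reduction in the polysaccharide group will be read as antitumour activity of the preparation.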